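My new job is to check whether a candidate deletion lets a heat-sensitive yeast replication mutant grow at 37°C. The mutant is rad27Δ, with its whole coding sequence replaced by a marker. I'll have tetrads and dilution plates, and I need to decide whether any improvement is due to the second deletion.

Could the missing protein come back? That matters with a conditional allele such as cdc9-1, where an apparent rescue by RAD14 loss comes with retained ligase. My strain has no RAD27 coding sequence, though, so there is no Rad27 to regain and a blot would add nothing. Ordinary genetics will do. I'll dissect tetrads, see whether better growth follows the candidate deletion among the rad27Δ spores, and put the candidate gene back on a plasmid. If rescue segregates with the deletion and complementation restores heat sensitivity, I'll accept the interaction.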